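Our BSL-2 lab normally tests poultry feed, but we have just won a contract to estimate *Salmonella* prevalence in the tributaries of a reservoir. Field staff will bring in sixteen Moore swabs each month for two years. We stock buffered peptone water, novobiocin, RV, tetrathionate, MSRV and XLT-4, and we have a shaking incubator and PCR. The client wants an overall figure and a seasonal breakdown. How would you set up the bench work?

Most labs would pre-enrich, run the two selective broths, and call a swab negative when neither produced colonies. With surface water, that can discard real positives, because both broths may fail on a pre-enrichment that yields *Salmonella* when plated directly. Allow for losing a tenth or more of your positives that way, unevenly across the year. Step 3 is therefore the one to protect.

1. Shake each swab for 20–24 hours at 42°C in 100 mL buffered peptone water containing 40 mg/L novobiocin.
2. Move 1 mL into 10 mL tetrathionate and 0.1 mL into 10 mL RV, and incubate for 20–24 hours. Use 37°C for tetrathionate. RV can be run at 37°C, though standard methods use about 42°C, so choose once and keep to it.
3. That same day, streak the pre-enrichment itself onto XLT-4.
4. Since you have MSRV, inoculate it with 0.1 mL pre-enrichment and incubate for 20–24 hours at 37°C. It can also catch what the broths miss.
5. Streak both broths and any spreading MSRV growth onto their own XLT-4 plates. Read all XLT-4 plates after 24 and 48 hours at 37°C.
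6. Purify as many as three suspect colonies and confirm them by PCR.
7. Report a swab as positive if any route gives a confirmed isolate, and as "not detected" only if none does.

Log each route separately and keep the same routes for both years. Every month, calculate positives missed by both broths divided by all positives, and see whether including them alters the seasonal picture. Your healthy control strain cannot expose these losses.

The evidence is narrow, and the idea that water-stressed cells cannot tolerate the broths is untested. Your gain may differ, particularly with RV at 42°C. Keep running the broths, since direct plating has not been shown to replace them.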